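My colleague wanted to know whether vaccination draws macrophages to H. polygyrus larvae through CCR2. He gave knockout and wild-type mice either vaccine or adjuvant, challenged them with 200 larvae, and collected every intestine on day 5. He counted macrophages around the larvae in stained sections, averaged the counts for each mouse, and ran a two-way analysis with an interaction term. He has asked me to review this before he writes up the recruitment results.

Keep the analysis as it stands. Unvaccinated CCR2 knockouts can be lost to intestinal bleeding when larvae re-enter the lumen around days 7–9, so experiments running to an adult worm count need survival records, early samples and a comparison that can do without that group. His experiment ended on day 5, before emergence, so those deaths cannot have removed a group or selected its survivors. The four-group interaction answers his question about recruitment, and he should report it with its confidence interval.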